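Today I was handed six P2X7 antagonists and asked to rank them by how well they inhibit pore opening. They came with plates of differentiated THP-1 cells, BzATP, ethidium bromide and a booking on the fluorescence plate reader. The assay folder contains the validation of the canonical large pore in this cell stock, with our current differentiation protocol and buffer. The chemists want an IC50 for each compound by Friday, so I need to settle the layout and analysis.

The large pore has already been validated in these cells, prepared in this way, and that decides my readout. With an uncharacterized cell type, I could not infer the pore from ethidium, because cells can take it up as often as a pore-forming control and yet exclude TO-PRO-3. I would then test both dyes and compare when entry begins. Here I am measuring inhibition of an established pore, so the usual ethidium assay will do.

1. I will check that the cells are healthy and evenly attached, then wash them into the assay buffer at 37°C.

2. I will make a ten-point, threefold dilution series of each compound in triplicate, keeping the solvent concentration equal throughout.

3. Every plate will carry unstimulated wells, BzATP-only wells and BzATP wells with a reference antagonist. Compound-only wells will reveal fluorescence or membrane damage caused by the compounds themselves.

4. I will preincubate all compounds for the same time, add ethidium at the established concentration and read a baseline.

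5. I will add one fixed, submaximal concentration of BzATP and read repeatedly for 20 minutes, collecting emission near 605 nm with the gain set below saturation.

6. I will fit a slope to the early linear part of each trace. Percent inhibition is 100 × (BzATP-only slope − test slope) / (BzATP-only slope − unstimulated slope).

7. I will fit inhibition against log concentration with a four-parameter logistic curve. If a compound never reaches half inhibition, I will report its IC50 as above the highest concentration tested.

8. I will repeat the run with independent cell preparations and rank the compounds, treating differences within the run-to-run scatter as unresolved.

The chemists will get the IC50 values with their uncertainty, along with the agonist concentration and preincubation time, since both can affect apparent potency. I can start with the reagents already on my bench.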